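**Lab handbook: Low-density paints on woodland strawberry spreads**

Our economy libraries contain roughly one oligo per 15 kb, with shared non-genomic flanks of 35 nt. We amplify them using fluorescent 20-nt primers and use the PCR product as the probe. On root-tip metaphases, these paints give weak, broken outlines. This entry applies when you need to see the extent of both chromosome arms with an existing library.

1. **Order four secondary oligos, comprising both flanks and both reverse complements.** Both probe strands bind the chromosome, so the obvious pair of secondaries would miss half the available flanks. This choice matters most.
2. **Specify 33-mers with the primers' fluorophore at each end.** Omitting the 2 nt nearest the genomic segment accommodates the dye. Full occupancy allows at most five dyes per strand.
3. **Premix all four at 10 µM.** They can anneal to one another, but the extra coverage outweighs this.
4. **Column-purify the probe and leave it double-stranded.** Exonuclease preparation adds work with little expected benefit.
5. **Use about 1 µL each of probe and premix in 18–20 µL of hybridization mix, and denature together.** Heating frees both the probe strands and the paired secondaries.
6. **Hybridize on a denatured slide overnight at 37°C, then wash routinely.** All binding occurs in this one incubation.
7. **Validate with zero, two and four secondaries at matched exposure.** Testing across species is limited. Inspect the sparsest arm, adjust amounts against background, and expect oligo-free repeats to stay unlit.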